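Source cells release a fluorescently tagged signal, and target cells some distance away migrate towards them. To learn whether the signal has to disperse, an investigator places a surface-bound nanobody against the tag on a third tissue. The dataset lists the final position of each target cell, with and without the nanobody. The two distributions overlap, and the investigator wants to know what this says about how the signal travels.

Write the remaining supply as S(1 − f), where S is normal supply and f is the fraction intercepted. Migration fails only below some threshold, so overlapping distributions are expected whenever f is small. Even with a suitable tag, f can be near zero, as with Morphotrap and worm EGL-17::YPET. First look for fluorescence collecting on the third tissue. If it is absent, substitute the signal's own receptor isoform, EGL-15(5A) for EGL-17. That raises f only partway, misplacing roughly half the targets. Recheck capture, then establish depletion by comparing ligand in normally placed, stage-matched cells.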